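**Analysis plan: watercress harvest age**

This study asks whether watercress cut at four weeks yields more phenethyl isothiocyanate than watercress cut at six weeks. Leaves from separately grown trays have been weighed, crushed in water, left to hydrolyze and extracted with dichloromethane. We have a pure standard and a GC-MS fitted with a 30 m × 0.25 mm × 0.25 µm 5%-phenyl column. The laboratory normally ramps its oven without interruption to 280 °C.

**Choice of program.** We will use the normal ramp. Continuous heating is a concern when the analyte is sulforaphane, whose sulfoxide group allows it to decompose to 3-butenyl isothiocyanate inside a hot column. That loss appears as a broad hump before the parent peak and calls for a 150 °C hold until elution. Our analyte is phenethyl isothiocyanate, which has no sulfoxide group and is routinely measured with ordinary GC programs. The hold would only lengthen the runs.

**Procedure.**

1. We will set helium to 1.5 mL/min, keep the oven at 60 °C for 1 minute, and heat at 10 °C/min to 280 °C, with 10 minutes there to clear heavier material.

2. We will inject 1 µL at 250 °C with a 20:1 split and keep the transfer line at 280 °C.

3. We will run the pure standard in full scan to establish its retention time and spectrum, using m/z 91 for quantitation and m/z 163 for confirmation.

4. Every calibrator and extract will receive the same concentration of an internal standard, confirmed to be absent from the leaves and resolved from the analyte. We will calibrate area ratio against concentration across the sample range and establish the quantitation limit.

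5. Extracts will run in random order, interspersed with blanks and check standards. Spiked leaf homogenate will be used to assess recovery, and extracts above the calibrated range will be diluted and repeated.

6. We will calculate yield in µg/g as concentration in µg/mL × extract volume in mL × dilution factor / leaf mass in g.

**Comparison and reporting.** Each tray will count as one replicate, with repeat injections averaged. We will report the difference between harvest ages with a 95% confidence interval. The result will describe free phenethyl isothiocyanate released under our hydrolysis conditions, excluding any that is bound to protein or remains as its glucosinolate precursor.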